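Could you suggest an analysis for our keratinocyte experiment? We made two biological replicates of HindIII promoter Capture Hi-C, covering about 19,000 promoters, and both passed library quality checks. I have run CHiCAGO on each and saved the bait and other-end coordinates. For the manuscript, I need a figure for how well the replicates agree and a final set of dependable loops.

Build the comparison around how far apart the calls fall. Even good libraries sample few ligation products per fragment pair, so a shared loop often lands on different fragments and disappears from an exact join.

1. Drop trans and bait-to-bait contacts.
2. For each call, find the closest call for that bait in the other replicate. Plot those distances and choose a tolerance, beginning with 20 kb, or about five HindIII fragments.
3. Report the fraction of each replicate's calls matched exactly and within that tolerance. Expect roughly a fifth or less to match exactly with CHiCAGO, against under a tenth with ChiCMaxima and about half with GOTHiC. That order does not rank loop quality.
4. Apply identical matching rules to ChiCMaxima calls. Labs disagree about which reproduces better, so check on your libraries, and overlay quantile-normalized, smoothed profiles to confirm shared peaks.
5. Run both replicates jointly for your final CHiCAGO list.

In the manuscript, describe tolerant matches as reproducible regions, since 20 kb is too wide to assign a particular enhancer.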